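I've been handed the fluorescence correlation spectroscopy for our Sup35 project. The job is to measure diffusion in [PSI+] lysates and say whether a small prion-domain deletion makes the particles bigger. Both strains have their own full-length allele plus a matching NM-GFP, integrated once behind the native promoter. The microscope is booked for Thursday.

My light source is also an ingredient of the particles. Even matched, single-copy, natively expressed NM can wipe out a mutant's size difference, and changing instruments won't restore it. I don't know whether this allele is susceptible, so I'll first compare strains lacking NM-GFP on semi-denaturing agarose, with matched protein levels and anti-Sup35. For fluorescence, I'll try matching full-length fusions, keeping them only if they reproduce the direction and rough size of the untagged difference on the same gel. Equal diffusion with NM-GFP would leave the question open.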